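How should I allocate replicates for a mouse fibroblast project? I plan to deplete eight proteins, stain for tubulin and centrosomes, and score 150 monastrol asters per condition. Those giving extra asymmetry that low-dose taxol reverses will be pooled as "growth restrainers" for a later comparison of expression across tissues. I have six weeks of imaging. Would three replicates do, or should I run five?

Best answer. The replicate number depends on what else needs those weeks, because your grouping uses a shape to assign the direction of an effect. If opposite disturbances can end in the same shape, repetition makes you surer of the shape while leaving the disturbance unidentified.

In HeLa cells, depleting a protein that promotes assembly can give the very asymmetry and rescue you are selecting for. Nobody knows why, and results from other labs are mixed. In fibroblasts it is a suspicion to check, but your pool could contain proteins with opposing roles, blurring the tissue comparison.

Treat rescued asymmetry as evidence of involvement in spindle microtubule dynamics, and let separate assays decide the groups. I would run three replicates and spend the remaining time on the hits. Chill control and depleted cells on ice for an hour, add warm medium, and measure prometaphase spindle volume over a time course. Include time zero, since surviving microtubules give a head start. Slower recovery suggests a promoter. Schedule polymerisation and cold-stability tests with purified protein too, and pool only candidates whose cellular and biochemical results agree. If "restrainer" means slower plus ends, reserve sessions for mitotic EB3 tracking.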